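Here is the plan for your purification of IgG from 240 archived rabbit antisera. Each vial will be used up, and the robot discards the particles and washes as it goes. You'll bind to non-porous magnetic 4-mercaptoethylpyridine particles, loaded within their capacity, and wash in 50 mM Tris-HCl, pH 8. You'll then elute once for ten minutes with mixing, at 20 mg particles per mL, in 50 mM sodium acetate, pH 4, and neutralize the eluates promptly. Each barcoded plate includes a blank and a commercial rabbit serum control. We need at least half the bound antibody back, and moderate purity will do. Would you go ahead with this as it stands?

Binding and washing at pH 8 suit this ligand, which is uncharged there, and loading is within capacity. Some albumin will follow, but I only need moderate purity. Ten minutes at pH 4 with prompt neutralization is mild for rabbit IgG, and non-porous particles remove any worry about slow pore diffusion.

Release is less certain. The pyridine has a pKa near 4.8 and must become charged to repel the antibody. A column continually receives fresh buffer, whereas here one portion has to titrate both the particles and the residual Tris. At pH 4, 50 mM acetate contains about 7 mM base and 43 mM acid. I don't have the ligand density, but guessing 50 to 500 µmol per gram gives 1 to 10 mM ligand. With a little wash carryover, I estimate that the slurry settles around pH 4.1 to 4.4. The particles therefore weaken their own eluent, leaving roughly 70 to 85% of the ligand charged.

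That might be enough, but the charged fraction doesn't tell me the antibody yield. IgG can hold on through several hydrophobic contacts, and in a single batch elution it remains free to rebind to 20 mg/mL of particles. Even the modest target of half back isn't assured.

Would the controls protect me? The blank reveals contamination and the barcodes guard against mix-ups. The commercial serum could reveal poor recovery, but only after that plate's antisera were consumed and the particles, carrying the missing antibody, discarded.

I wouldn't go ahead as it stands, because incomplete elution is a credible risk and the loss would be permanent. I'd first run commercial rabbit serum alone through the exact program, comparing eluted IgG with the amount bound. If recovery comfortably exceeds half, I'd proceed unchanged. Otherwise, I'd use a stronger or slightly more acidic eluent and meet that target before opening any archived vial.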